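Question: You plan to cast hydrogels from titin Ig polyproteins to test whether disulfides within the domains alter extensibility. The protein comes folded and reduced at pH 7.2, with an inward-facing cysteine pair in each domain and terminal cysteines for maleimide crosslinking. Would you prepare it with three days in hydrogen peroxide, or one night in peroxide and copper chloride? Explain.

Model answer: Both treatments are applied from outside to sites that are walled in. When entry is the limit, even prolonged dosing can leave the interior nearly untouched. Bacteria in catheter tubing under rodent skin can withstand a drug that works when the tubing is split open, probably because little reaches the intact bore.

Each folded domain probably protects its cysteines much as the tube protects its bacteria. Days in peroxide alone leave most such pairs reduced, so treated and control gels would behave similarly, and disulfides might wrongly be judged unimportant.

I would choose the second treatment, because copper is known to catalyse oxidation of these pairs. Incubate overnight in 1 mM CuCl₂ and 0.3% peroxide, with no EDTA or reductant, at room temperature if 4 °C proves insufficient. Next, 20 mM TCEP for 30–60 minutes on ice regenerates the terminal thiols without opening well-buried bonds. Remove the reagents by size exclusion, and check conversion and aggregation before casting.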